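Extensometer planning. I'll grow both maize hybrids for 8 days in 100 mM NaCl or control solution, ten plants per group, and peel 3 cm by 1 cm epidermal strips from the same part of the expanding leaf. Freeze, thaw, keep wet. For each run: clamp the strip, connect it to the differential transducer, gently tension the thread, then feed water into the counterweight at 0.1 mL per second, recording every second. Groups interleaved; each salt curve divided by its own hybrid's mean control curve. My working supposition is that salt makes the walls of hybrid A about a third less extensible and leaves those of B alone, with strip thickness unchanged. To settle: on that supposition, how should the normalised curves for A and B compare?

Water at 0.1 mL per second adds 0.1 g per second, or about 1 mN, so each run is a steady load ramp, reaching 6 g after a minute. With equal strip dimensions, a given time corresponds to the same stress in every group. Freezing and thawing removes turgor, so differences in extension should reflect the walls.

Could tensioning the thread stretch the strips enough to distort the comparison? It would have to be a substantial part of the test load, or differ systematically between groups. Just taking up slack should need roughly a few tenths of a gram, equivalent to a few seconds of filling. Every strip gets the same treatment, the groups are interleaved, and extension is measured from the tensioned position. That small shift in starting point will not erase a one-third difference or create one in B.

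Dividing by each hybrid's own control mean removes any inherent difference in stiffness. At a given load, salt-grown A should extend two thirds as far as its control, while salt-grown B should match its control. The first few ratios will be noisy because both extensions are near zero, and ten plants per group will leave some scatter.

Once past those first points, A's normalised curve should run roughly level at about 0.67 and B's at about 1.0, with A lying about a third below B until the strips begin to fail.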